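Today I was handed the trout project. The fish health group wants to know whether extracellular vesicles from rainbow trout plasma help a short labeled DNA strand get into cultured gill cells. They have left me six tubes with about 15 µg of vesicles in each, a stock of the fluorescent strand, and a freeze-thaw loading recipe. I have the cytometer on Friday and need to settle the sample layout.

I will transfer each tube's entire contents to the cells after loading. My habit would be to ultracentrifuge away the free DNA, but with 15 µg that could take nearly all the vesicle signal too, and I would wrongly blame the carrier. I therefore need vesicle-free wells with identical buffer and final DNA concentration, calculated from everything I put in. Vesicle-well fluorescence minus their fluorescence is my readout. Recovery is unknown for these trout vesicles, so before trusting any cleanup I would compare bead-captured fluorescence before and after it.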